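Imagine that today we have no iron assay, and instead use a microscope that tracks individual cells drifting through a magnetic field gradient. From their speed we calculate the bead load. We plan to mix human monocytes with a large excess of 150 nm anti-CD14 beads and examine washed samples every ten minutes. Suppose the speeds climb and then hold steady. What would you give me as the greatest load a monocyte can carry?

I hope you would ask for more tubes before answering. The microscope tells you what is on each cell, but the labelling decides how much gets there. With one bead product of this size, monocytes incubated once can stop at a third to a half of their attainable load while roughly 95% of the beads float free. Changing the detector cannot remove that shortfall, although its size may differ with our beads and mixing.

Why does binding stop? Maybe only a few beads bind well and get used up. Maybe crowding makes further binding very slow. We don't need to know which to proceed.

Pellet the cells, resuspend them with fresh beads, incubate for another 30 minutes at 4 °C with regular mixing, wash a sample, and track it. Then do it again. Include a doubled starting dose, and run antigen-negative cells, because background builds up too. Mind you, rounds haven't been shown to outperform one incubation matched for total beads and time.

If neither fresh beads nor the doubled dose adds specific speed, keep your first answer. Otherwise, continue until the speed stops rising, and calculate capacity from that.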